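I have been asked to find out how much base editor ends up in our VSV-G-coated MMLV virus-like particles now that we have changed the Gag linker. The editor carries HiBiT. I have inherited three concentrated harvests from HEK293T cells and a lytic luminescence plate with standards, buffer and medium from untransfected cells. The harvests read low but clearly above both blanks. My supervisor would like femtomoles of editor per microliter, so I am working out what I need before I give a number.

I should make the same particles with untagged editor and judge my harvests against those. Neither blank on this plate contains particles, and MMLV/VSV-G particles can give light in the lytic assay without any HiBiT. With readings this low, that could be everything I am seeing.

I need about three independent untagged preparations, produced beside fresh tagged ones and concentrated identically. A p30 ELISA will give me particle inputs. Then I will read both kinds neat, at 1:10 and at 1:100 on one plate with buffer and standards.

After subtracting buffer, I will use readings in the linear range to calculate S = T − U × (Pt/Pu). T and U are the tagged and untagged signals, and Pt and Pu are their p30 inputs. Only if S exceeds three standard deviations of the untagged preparations at that input will I convert it to femtomoles. Otherwise I will write "undetected above particle background."

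A tidy dilution series must not reassure me, since background dilutes too. I will check any weak positive by immunoblotting for the editor.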